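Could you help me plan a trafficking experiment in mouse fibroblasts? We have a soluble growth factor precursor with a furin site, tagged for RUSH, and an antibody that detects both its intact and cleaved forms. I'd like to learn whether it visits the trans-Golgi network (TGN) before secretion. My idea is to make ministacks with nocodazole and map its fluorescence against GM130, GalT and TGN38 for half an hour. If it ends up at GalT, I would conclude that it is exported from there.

I would allow more time before drawing that conclusion. In human ministacks, cargo can appear to stop at the trans-Golgi but reach the TGN later. Averaging of cis and TGN pools is one possible explanation, and early exit with a slow remainder is another. The late overlap is known for membrane cargoes in HeLa-M cells with TGN46, and labs have not all found the same thing. For soluble cargo in mouse cells, treat it as a risk to check as follows.

1. Make 60 minutes at 37 °C your default chase. This matters most and costs little. Set GM130 to 0 and your TGN marker to 1, and note where GalT lies.

2. Run a series with cycloheximide, fixing 25, 40, 60 and 90 minutes after release. Quantify position and the fluorescence left in the ER and Golgi. You want to see whether cargo passes GalT while a good share remains, since secreted protein has vanished from the images.

3. Examine the route by immuno-electron microscopy at 25 and 40 minutes. Use 50-nm cryosections, with 10 nm gold for cargo and 5 nm gold for GM130. Score each cisterna and the TGN, recognised by its morphology, in more than 15 stacks. This can uncover pools that a fluorescence peak hides, although it won't show where carriers bud.

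4. Consider using the furin site as an additional test. Release the cargo after 30 minutes in serum-free medium with 50 µg/ml cycloheximide, then immunoblot lysate and TCA-precipitated medium over time. Cleaved protein in the medium supports TGN passage for this cargo. It falls short of proof because furin also occurs beyond the TGN.

Should the ER fail to empty, or only a trace reach TGN38, describe the route as unresolved. Should cargo remain at GalT after the ER and cis pools clear, test your trans-Golgi exit idea by immuno-electron microscopy under those same conditions. Should a substantial amount move past GalT, retain the longer chase and make no claim of bypass.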